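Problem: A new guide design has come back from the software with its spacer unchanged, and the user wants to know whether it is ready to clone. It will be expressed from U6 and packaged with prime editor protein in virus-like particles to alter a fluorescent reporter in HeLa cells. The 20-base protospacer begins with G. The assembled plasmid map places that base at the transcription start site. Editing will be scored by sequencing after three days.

Action: Clone the guide as designed. Spacer length becomes a concern when a protospacer starts with A, C or T and someone prepends G to help U6 transcription. With the short-lived editor dose that particles supply, the resulting 21-mer can edit severalfold less well, so such spacers are best kept at 20 nucleotides. This protospacer already supplies its own G, and the map shows nothing transcribed ahead of it. The software was right to leave it alone. No alternative first base needs testing, and production and sequencing can proceed normally.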